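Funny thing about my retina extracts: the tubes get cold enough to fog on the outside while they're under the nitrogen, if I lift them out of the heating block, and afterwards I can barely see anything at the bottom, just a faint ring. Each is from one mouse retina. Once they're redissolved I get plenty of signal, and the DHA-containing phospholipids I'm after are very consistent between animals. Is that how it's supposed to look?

Yes, that's just how it should look. A mouse retina weighs only a few milligrams and yields roughly a tenth of a milligram of lipid. Spread over the bottom of a tube, that makes a nearly transparent film or a faint ring where the last of the solvent evaporated.

The fog is ordinary evaporative cooling. The solvent takes heat from the tube as it evaporates, and once you lift the tube out of the block, the wall drops below the dew point and room moisture condenses on the outside. It does the sample no harm. It even gives you a handy cue, because a tube that still turns cold under the nitrogen still has solvent in it.

With plenty of signal and consistent DHA phospholipids between animals, I wouldn't change anything. Keep the block at around 30 to 35 °C and the flow just strong enough to dimple the surface, and redissolve each tube soon after it dries, since a thin film of DHA-rich lipid oxidizes readily once it's in air. When you add the solvent, run it down the wall from above the original liquid level and vortex, because some of the lipid sits higher than the ring you can see. If the extracts have to wait, keep them in solvent under nitrogen at minus 80, in glass with PTFE-lined caps. Otherwise, carry on as you are.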